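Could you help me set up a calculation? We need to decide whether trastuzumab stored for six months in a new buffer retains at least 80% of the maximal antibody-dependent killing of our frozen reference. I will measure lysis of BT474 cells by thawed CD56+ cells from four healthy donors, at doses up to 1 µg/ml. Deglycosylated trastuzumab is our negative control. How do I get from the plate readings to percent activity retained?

Your ratio depends on what you subtract, so put effectors plus targets without antibody on every plate and use them as the zero. Deglycosylated trastuzumab can still trigger killing by these cells at high doses. That is known for one preparation, and yours needs checking. Subtracting such killing from both samples understates each and exaggerates any proportional shortfall, so an acceptable buffer could fail.

1. Within each donor, titrate the stored, reference and deglycosylated antibodies side by side.
2. Subtract that donor's no-antibody lysis from every curve.
3. Fit the stored and reference plateaus. Percent retained is 100 × corrected stored plateau / corrected reference plateau.
4. Summarize the four donor ratios with a confidence interval.

Include antibody-treated targets without effectors too. If the deglycosylated lot causes effector-dependent lysis above baseline beyond replicate scatter, report it as active and validate another control, such as F(ab')2 fragments. It counts as negative only at doses where it matches baseline in every donor while the reference kills.

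Judge the buffer against your 80% limit using the ratios corrected with no-antibody wells.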